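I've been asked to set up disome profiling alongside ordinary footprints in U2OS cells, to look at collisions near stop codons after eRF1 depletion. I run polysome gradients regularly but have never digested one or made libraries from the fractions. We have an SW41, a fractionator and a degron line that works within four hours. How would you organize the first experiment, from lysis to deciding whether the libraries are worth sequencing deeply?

I'd titrate the digest first, then collect monosomes and disomes from the same gradients, using duplicate control and four-hour depleted cultures.

1. Grow two 15 cm dishes per sample to 70–80% confluence, and confirm depletion by western. Skip cycloheximide pretreatment, rinse cold and flash-freeze.
2. Lyse in 20 mM Tris pH 7.5, 150 mM NaCl, 5 mM MgCl2, 1% Triton, 1 mM DTT and 100 µg/mL cycloheximide. Save some for RNA-seq.
3. Try roughly 0.1, 0.3 and 1 U of Epicentre-definition RNase I per µg RNA for 45 minutes at room temperature, alongside an undigested control. Stop with SUPERase-In on ice.
4. Spin 10–35% gradients at 40,000 rpm for about two hours at 4°C. Choose the dose that collapses heavy polysomes but preserves 80S and disome peaks.
5. Extract both peaks with TRIzol LS, and gel-purify 17–34 nt and 50–80 nt respectively. The low cut retains short footprints from empty A sites.
6. Dephosphorylate, build UMI libraries with rRNA depletion, and sequence a few million 100-base reads each.

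Go deep if monosomes are periodic, disomes cluster near 60 nt, duplication is modest and depletion increases stop peaks, with disome 5′ ends about 45 nt upstream.

Keep the trisome fractions, since queues may lengthen. If disome yield is poor, pellet the digest through a cushion and cut both sizes from one gel.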